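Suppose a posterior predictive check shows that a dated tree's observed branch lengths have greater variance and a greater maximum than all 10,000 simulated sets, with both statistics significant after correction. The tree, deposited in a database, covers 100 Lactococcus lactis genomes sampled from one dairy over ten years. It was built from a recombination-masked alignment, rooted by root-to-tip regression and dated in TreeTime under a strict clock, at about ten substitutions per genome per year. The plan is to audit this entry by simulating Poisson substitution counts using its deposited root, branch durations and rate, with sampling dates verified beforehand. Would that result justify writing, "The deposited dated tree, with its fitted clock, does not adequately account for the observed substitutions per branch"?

Your sentence concerns one deposited tree and its clock, so what matters is whether the simulation could reject that combination unfairly.

The comparison needs observed substitutions per branch on one side and simulated counts on the other, as your wording indicates. At ten substitutions per year, a one-year branch should carry about 10 ± 3 and a five-year branch about 50 ± 7. Simulating on the deposited durations reproduces both this noise and the spread due to unequal branches. Hundreds or even thousands of changes across roughly 2.5 million sites leave repeat hits far too rare to explain the excess.

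You are using fitted values rather than posterior draws, so strictly this is a fixed-parameter predictive check. That omits parameter uncertainty, but the deposited values are precisely what you are auditing. The durations were also fitted to these same substitutions, which should tend to improve agreement. Exceeding all 10,000 simulations puts each tail probability at around 0.0001 or less, and although variance and maximum could both reflect one extreme branch, that would still be a failure of fit.

Root-to-tip regression could have misplaced the root, particularly if the population's ancestor long predates your ten-year window. Recombination could also have escaped masking, or a lineage could have mutated faster. These possibilities would matter if you claimed that the organism's rate varies. Here, however, they are explanations for why the deposited tree fails to account for its data, and your sentence does not choose among them. Verifying the sampling dates removes the remaining obvious clerical explanation.

Yes, that result would justify the sentence as written, and you can go ahead with the audit as planned.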